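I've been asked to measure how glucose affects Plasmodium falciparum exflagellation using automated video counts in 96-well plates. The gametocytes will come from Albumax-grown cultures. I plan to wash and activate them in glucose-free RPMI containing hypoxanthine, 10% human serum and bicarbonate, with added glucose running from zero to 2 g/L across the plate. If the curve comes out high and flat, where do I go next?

My axis records only what I pipette, yet every well also contains an undefined supplement. If a supplement delivers the same thing as the treatment, the baseline rises and the benefit disappears. Bacteriologists meet this with casamino acids, a protein digest that can itself deliver iron, so that cultures grow well without the iron carrier under test.

At around 5 mM glucose, serum would put 500 µM into my nominal zero. The whole plate would lie above saturation, roughly 300 µM, and I might call the cells indifferent to sugar.

Serum-free wells are tempting, but without serum exflagellation is inconsistent even in ample glucose, apparently because something else in it helps. In Albumax-free assays, 0.1% serum allows a full response with glucose and none without. Its 5 µM contribution is far below the half-maximal 100 µM.

Albumax-grown cells in plates may differ, so I'll first titrate serum from 10% through 0.1% to zero, with and without glucose, in three cultures. If 0.1% separates the arms reliably, I'll use it for all three washes and activation, and rerun the glucose series from zero to 0.1 g/L.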